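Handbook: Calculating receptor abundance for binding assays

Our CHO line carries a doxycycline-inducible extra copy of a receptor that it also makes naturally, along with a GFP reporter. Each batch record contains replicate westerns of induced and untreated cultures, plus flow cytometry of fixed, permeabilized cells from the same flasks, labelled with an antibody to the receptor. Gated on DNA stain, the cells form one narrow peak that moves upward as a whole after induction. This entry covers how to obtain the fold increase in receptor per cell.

A western blot averages over all the cells in the lysate. Its ratio misrepresents individual cells when only a subset accumulates the protein, and even GFP expression cannot exclude that. Here the cytometry detects the receptor itself and shows all cells shifting together, so the ordinary calculation applies.

1. Choose exposures within the linear range, because saturated bands compress the difference between samples.
2. Subtract background and normalize each receptor band to total protein in its lane, so that unequal loading does not pass for induction.
3. Divide each induced value by its untreated partner on the same membrane, since transfer efficiency varies between blots.
4. Calculate the mean ratio and its interval across independent cultures, because repeated lanes capture only technical variation.
5. Record that ratio as the fold increase per cell. There is no unresponsive subpopulation diluting it, so no adjustment or further staining is needed.
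6. File the dose, induction time and histograms with the result, because they define the conditions under which it holds.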